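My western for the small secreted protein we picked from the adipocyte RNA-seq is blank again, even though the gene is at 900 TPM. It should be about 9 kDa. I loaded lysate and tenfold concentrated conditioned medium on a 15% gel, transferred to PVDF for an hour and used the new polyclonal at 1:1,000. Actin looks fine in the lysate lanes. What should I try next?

My first bet is that the protein is passing through the membrane, which actin at 42 kDa would not reveal. Before repeating, dot blot a dilution series of the immunogen or recombinant protein, alongside your medium. A blank standard points to the antibody or detection.

1. Use 0.2 µm PVDF and 20% methanol without SDS, and try a wet transfer at 100 V for 20 to 30 minutes. A second membrane behind the first will reveal blow-through. Dry the blot and rewet it in methanol before blocking to improve retention.
2. Check the concentrator, since a 10 kDa cutoff can lose your protein. Use 3 kDa, or precipitate 1 mL of serum-free, 24-hour medium with TCA and deoxycholate.
3. Run a 16% Tricine gel, keeping the dye front on, with 10 to 50 ng of recombinant protein as a control.
4. Try the antibody at 1:250 overnight at 4°C. Confirm that it recognises denatured protein and that its epitope survives signal peptide or propeptide cleavage.
5. Treat cells with brefeldin A for four to six hours to trap the protein, as secreted proteins are often scarce in lysate even at 900 TPM.

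If the control works but samples stay blank, check in a genome browser that the RNA-seq reads cover the coding sequence. A high TPM can come mostly from a long 3′ UTR and overstate the protein-coding RNA, though 3′-tag libraries put reads there by design. If coding coverage is good, express a C-terminally tagged version to check size and secretion, or look for the native protein by targeted mass spectrometry.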